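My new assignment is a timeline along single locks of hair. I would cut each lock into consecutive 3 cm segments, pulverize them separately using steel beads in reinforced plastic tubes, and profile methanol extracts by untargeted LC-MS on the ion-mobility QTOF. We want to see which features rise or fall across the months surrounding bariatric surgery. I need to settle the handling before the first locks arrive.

A timeline is only useful if a metabolite stays in the table from root to tip. If I extract in the grinding tubes, I add contamination, and a real compound that overlaps it could fall below the blank cutoff in its weaker segments. Ion mobility may separate some overlaps, but it does nothing to keep the contaminants out of the extract. That has to happen at the bench.

So each segment needs two labelled tubes. The first is for milling the washed, vacuum-dried hair without solvent. The second is clean and tared, and receives only the powder that pours out freely. Beads and stuck residue stay in the first. I record the net weight, and then the methanol goes into the second tube.

Every batch also needs blanks that are milled and mock-transferred, since the change of tube may not remove all the background.

Uneven recovery could look like a trend over time, and the weight of the cut segment wouldn't correct for it. I will plot each feature as intensity per milligram of transferred powder against segment position.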